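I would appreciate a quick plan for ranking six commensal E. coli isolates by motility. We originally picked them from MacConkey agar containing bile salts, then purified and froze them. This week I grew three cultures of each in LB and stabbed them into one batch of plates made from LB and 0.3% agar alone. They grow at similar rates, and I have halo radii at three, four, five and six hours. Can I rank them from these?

Those measurements will do. Bile distorts halo comparisons when it is mixed into some of the assay plates, where it can loosen the gel and ease spreading. Yours was present only during isolation, and all the swim plates share one plain recipe.

Fit radius against time over the linear stretch for each culture. Average the three slopes for each isolate and rank the means, showing the individual values too. Use one-way ANOVA with Tukey comparisons to judge which isolates are distinguishable, and report the ranking as motility in soft agar.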